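How can a total barely move when something inside it changes greatly? In the kidneys of mice with Fabry disease, enzyme treatment clears much of one class of a stored lipid but, for unknown reasons, hardly touches the hydroxylated classes. Adding them together makes a better treatment look much like a worse one.

In inflamed mouse lungs, a procedure for removing the immune sentinels called dendritic cells can lower the conventional kinds while an inflammatory kind increases. The overall count stays level, suggesting failure. Both totals merge unlike parts: an unmoving part dilutes a change, and an opposing part subtracts from it.

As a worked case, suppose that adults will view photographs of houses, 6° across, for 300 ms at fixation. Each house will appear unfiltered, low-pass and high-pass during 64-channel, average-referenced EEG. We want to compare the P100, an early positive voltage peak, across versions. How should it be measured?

An electrode cluster is also a total, with sites in place of lipid classes or cell types. With small, central high-pass faces, O1, Oz and O2 can go negative while lateral sites stay positive, probably because fine detail evokes an overlapping negativity. Evidence is mixed even for faces, so for houses this is only a suspicion. If it holds, a cluster would cancel as the lung count does, understating the response to detailed houses.

Unlike cell types, electrodes record overlapping sources, so separating them may not remove all contamination. Plan on PO7 and PO8 for every version. Plot each version separately at all five sites, since a combined average can hide a reversal, and accept only sites that always show a positive peak. Face studies disagree on whether the high-pass peak is earlier or later, smaller or larger, so import no ranking. Search one common window of 60 to 140 ms, extended as needed to enclose every peak.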